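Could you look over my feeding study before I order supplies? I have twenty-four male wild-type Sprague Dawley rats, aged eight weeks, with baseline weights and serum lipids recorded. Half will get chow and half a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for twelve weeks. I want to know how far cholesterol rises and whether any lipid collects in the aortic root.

A rat's tolerance of this feed appears to depend on how well it clears lipoproteins. When ApoE is missing or replaced by human ApoE2, an entire group can die abruptly in roughly two weeks, with fluid-filled lungs in the case of knockouts. Those genotypes need chow or a gentler recipe tested first for survival. Yours are wild-type animals with working ApoE, which generally tolerate the diet for months, so go ahead and order it.

Randomize cages to the two diets, balancing starting weight. Record weight and food intake weekly, and measure lipids monthly. At twelve weeks, cut ten frozen sections about 180 µm apart through the aortic valve and stain with Oil Red O. Average 100 × stained plaque area / root area for each rat, then compare diets, allowing for shared cages. Expect little plaque even if cholesterol rises, because normal rats resist it.

Responses to this feed vary among laboratories, so confirm through your ordinary daily health checks that your stock is doing well.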